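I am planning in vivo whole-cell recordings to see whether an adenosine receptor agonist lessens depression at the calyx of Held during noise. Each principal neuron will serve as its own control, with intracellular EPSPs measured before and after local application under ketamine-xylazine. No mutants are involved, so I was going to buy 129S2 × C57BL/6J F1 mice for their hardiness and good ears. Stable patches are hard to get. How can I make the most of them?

Buy C57BL/6J instead, aged 30–60 days. With roughly double the spontaneous firing, hybrid synapses are probably run down before the noise starts, leaving your agonist little depression to lessen. Neither patching nor pairing removes that problem.

Count spikes in silence before breaking in, prioritize neurons under 20 Hz, and analyze faster ones apart. Recheck spontaneous and evoked rates after application, because altered firing can imitate a synaptic effect. Support for this strain preference is modest, so verify that your first quiet cells clearly depress before adding any drug.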